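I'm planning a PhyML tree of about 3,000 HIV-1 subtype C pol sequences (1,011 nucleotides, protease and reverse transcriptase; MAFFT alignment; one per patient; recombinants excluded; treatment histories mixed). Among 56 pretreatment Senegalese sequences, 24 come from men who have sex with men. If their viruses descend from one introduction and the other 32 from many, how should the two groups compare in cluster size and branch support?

Protease and reverse transcriptase are drug targets, so with mixed treatment histories, unrelated viruses can share substitutions such as M184V or K103N. For that convergence to distort your comparison, however, the Senegalese viruses would need to share enough resistance changes to outweigh their ancestry. All 56 were sampled before treatment, so any transmitted resistance should amount to a few changes in a minority of them. Unrelated subtype C sequences differ at roughly 50 or more of these 1,011 positions, many of them synonymous. Convergence may shift some heavily treated reference sequences, but it is very unlikely to create or dissolve a group of 24 untreated ones.

The sequences from men who have sex with men should therefore form one large clade containing all or nearly all 24, possibly with a few sequences from elsewhere if the lineage spread onward. The branch leading to it should be well supported, plausibly with an approximate likelihood-ratio value above 0.9, provided the founding lineage accumulated several distinguishing substitutions. Branching order within the clade may be less well resolved.

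The other 32 should be scattered among sequences from other countries, as singletons, pairs and small clusters. Individual pairs or trios may have very high support because they reflect close transmission links, but no supported branch should unite the 32 on their own. The clearest contrast will be one large, supported cluster against many small, separate lineages.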